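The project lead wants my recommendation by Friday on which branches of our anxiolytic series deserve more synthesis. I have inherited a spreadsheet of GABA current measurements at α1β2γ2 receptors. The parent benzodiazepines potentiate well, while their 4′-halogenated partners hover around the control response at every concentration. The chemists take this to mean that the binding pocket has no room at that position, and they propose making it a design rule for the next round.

A recorded current shows only the net of everything a compound does. These analogues might fit the pocket and potentiate while inhibiting elsewhere, which would make the rule wrong. Before recommending anything, I need each one rerun over 1–3000 nM with 3 µM flumazenil blocking that pocket. I will normalise to GABA plus flumazenil, correct for rundown, and look for a reproducible, concentration-dependent drop below 1. That would suggest hidden potentiation and undercut the steric explanation. Precedent is slim, so I would seek confirmation in receptors lacking the site.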